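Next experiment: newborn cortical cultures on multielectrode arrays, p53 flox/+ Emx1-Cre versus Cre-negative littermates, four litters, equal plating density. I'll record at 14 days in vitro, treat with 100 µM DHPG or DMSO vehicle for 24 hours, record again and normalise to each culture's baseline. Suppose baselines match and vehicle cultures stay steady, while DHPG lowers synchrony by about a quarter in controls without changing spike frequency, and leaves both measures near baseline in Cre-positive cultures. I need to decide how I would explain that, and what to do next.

My final number begins with living neurons near electrodes, passes through spike detection, and becomes a measure of coincident firing divided by its own baseline. I want to see where something could be lost along that route.

At the source, could a day of DHPG kill neurons with reduced p53? Appreciable loss should generally reduce spikes or active electrodes, yet those cultures retain both firing and synchrony. Death would need to be offset neatly in both measures, and lowering p53 usually protects neurons. The controls also keep their firing rate, so cell loss is a poor explanation for either result.

At detection and calculation, fewer spikes can lower a synchrony score without any change in coordination. Here spike frequency is stable, so a fall of a quarter would need a substantial hidden redistribution among electrodes, which the existing recordings can exclude. Matched baselines and steady vehicle cultures also leave little room for a floor effect, drift or a normalisation artefact.

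Finally, I assign the difference to p53, although Cre and the Emx1 allele travel with the deletion. For them to explain it, they would have to abolish this response while sparing baseline activity. That seems less likely than a p53 effect, and it is easy to check during follow-up.

I would explain the result as prolonged group I mGluR activation desynchronising the network without changing its overall firing, through a process that needs normal p53 dosage in the Emx1 lineage. That lineage includes excitatory neurons and many glia, and the deletion is present during development, so I would not yet claim an acute neuronal mechanism. Next I would measure p53 and Mdm2 over the DHPG treatment, confirm the p53 reduction, and compare mGluR1/5 levels and early ERK activation to see whether the receptor response is intact. I would then lower p53 in established neurons and restore it to physiological levels in the mutants, including Emx1-Cre cultures without the floxed allele. I expect depletion to blunt desynchronisation and restoration to recover it.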